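An essential input can look dispensable when the system has its own supply. A truncated helicase, an enzyme that separates DNA strands, may run without added ATP, probably because nucleotide stays bound during purification. Adding ATP may then bring little gain, and further dialysis may be needed to reveal the dependence.

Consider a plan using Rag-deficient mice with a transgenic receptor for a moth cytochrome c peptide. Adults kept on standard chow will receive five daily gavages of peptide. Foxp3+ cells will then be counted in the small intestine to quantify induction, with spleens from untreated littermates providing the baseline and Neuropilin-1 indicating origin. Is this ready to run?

Here too, the experimenter may not be the sole supplier. The peptide is the added ATP, and gut contents could be the unnoticed fuel. Prior stimulation would leave peptide less to do, yet a splenic baseline would conceal this and credit it with every intestinal Treg.

In Rag-deficient DO11.10 mice, gut Treg percentages can top wild type without administered antigen, although thymic Tregs are absent and splenic ones scarce. Results vary between laboratories, and another receptor may show nothing, so check before proceeding. Count Tregs in vehicle-treated small intestine, on chow and on purified diet started before weaning. Diet cannot be relied on to clear the stimulus, so retain matched intestinal controls throughout. Examine the thymus directly as well, because background cells can carry Neuropilin-1 without having become Tregs there.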